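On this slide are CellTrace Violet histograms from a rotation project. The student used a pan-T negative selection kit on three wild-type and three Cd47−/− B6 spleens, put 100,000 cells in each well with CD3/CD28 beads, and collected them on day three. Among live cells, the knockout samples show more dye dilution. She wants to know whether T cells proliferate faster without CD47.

An immunologist would notice that nothing here identifies the dividing cells. Depleting NK cells by CD49b, CD11b and B220 misses immature ones lacking those markers. Knockout spleens supply more of them, and they divide in these cultures, outpacing their wild-type counterparts. She should repeat the experiment, staining both genotypes for CD3, CD4, CD8 and NK1.1 after isolation and at harvest. She should seed 100,000 divided by the CD3+ fraction and read dilution in NK1.1-negative CD4+ and CD8+ cells. The error's size is uncertain, so she should compare gated and ungated results.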